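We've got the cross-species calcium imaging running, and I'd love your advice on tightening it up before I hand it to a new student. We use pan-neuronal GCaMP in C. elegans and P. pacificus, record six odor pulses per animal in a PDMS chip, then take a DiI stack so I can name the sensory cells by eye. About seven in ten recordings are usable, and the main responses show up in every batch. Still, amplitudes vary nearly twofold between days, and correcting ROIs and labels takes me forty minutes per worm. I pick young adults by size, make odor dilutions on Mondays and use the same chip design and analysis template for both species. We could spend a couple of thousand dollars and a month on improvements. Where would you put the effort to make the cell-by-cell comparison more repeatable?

Your setup basically works, and 70% usable is respectable. I'd check cell names first, since the shared template may be pairing different neurons, then tackle stimulus consistency.

1. Give each species its own template. From front to back, the dorsal DiI trio is ASK, ADL, ASI in elegans but most likely ADF, ASK, ADL in pacificus, so copied names would mislabel all three. Count forward from ADL, whose axon bypasses the amphid commissure, enters the nerve ring laterally and branches. Check with DiO in pacificus lacking GCaMP, where it fills only ADL and the more ventral ASJ. Relabel existing recordings as needed. These homologies are provisional, so allow an uncertain label.
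2. Make odor dilutions daily in sealed glass vials, since losses over the week are my first suspect for the drift. Plot existing amplitudes against weekday, then compare fresh and four-day-old dilutions in one session.
3. Check switching with fluorescein daily, fix the illumination and flow settings, and end each recording with a reference odor. Use that for quality control, as normalizing to it could hide species differences.
4. Pick L4s and J4s the day before and standardize time off food, because size doesn't match age across species.
5. Correct motion and register the DiI stack to the recording, so the student only reviews proposed ROIs. Aim for ten minutes per worm.

Spend the money on PTFE tubing, glassware and a red marker line for your most ambiguous important cell. Choose a promoter characterized in that species, since orthologs can label different neurons. Redesign the chip only if movement failures cluster in pacificus.

Interleave both species daily, average pulses within animals and include day in the model. For the handover, have the student label ten of your recordings blind and turn the disagreements into an illustrated guide.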